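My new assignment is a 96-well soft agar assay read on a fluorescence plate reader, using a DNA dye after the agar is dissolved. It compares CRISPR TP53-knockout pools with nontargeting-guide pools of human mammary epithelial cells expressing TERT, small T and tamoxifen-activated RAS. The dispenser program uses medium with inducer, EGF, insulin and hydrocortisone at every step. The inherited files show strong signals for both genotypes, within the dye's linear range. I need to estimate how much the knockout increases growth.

These signals come from DNA accumulated as cells multiply in agar, so anything that lets p53-intact cells form colonies brightens my reference wells. An unbroken supply of EGF, insulin and hydrocortisone can do exactly that. Switching to knockouts and fluorescence leaves this biology in place, and subtracting blanks cannot recover a difference that never developed.

I need a second reservoir containing inducer but lacking all three supplements. I'll use that medium for both agar layers and the overlay, seed washed cells, and switch to complete feeds with inducer after 72 hours. The first feed equilibrates to roughly feed concentration × feed volume ÷ total well volume, so dispensing must be uniform.

The schedule comes from hairpin knockdown in one cell system, so my first plate will cross both genotypes with immediate or delayed supplements, with and without inducer. I want dim reference wells and bright knockouts, and I'll confirm colonies by microscope before lysis. I'll label the estimate as growth following temporary supplement withdrawal, since surviving that interval may account for part of it.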